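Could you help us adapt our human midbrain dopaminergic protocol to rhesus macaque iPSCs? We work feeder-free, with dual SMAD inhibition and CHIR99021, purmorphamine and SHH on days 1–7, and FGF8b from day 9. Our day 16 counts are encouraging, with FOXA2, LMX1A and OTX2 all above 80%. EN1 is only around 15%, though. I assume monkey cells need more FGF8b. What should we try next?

Test longer purmorphamine exposure first. In human cultures, FOXA2, LMX1A and OTX2 become widespread before Hedgehog stimulation has finished its work. Continuing the agonist can markedly enlarge the EN1-positive fraction while those three percentages stay flat, so your good counts do not show that day 7 was a safe time to stop. Changing FGF8b alone may leave EN1 weak. The evidence is limited and comes from human cells, so check it in macaque as follows.

1. Start sister cultures on day 0 in Neurobasal with B27, 100 nM LDN193189, 10 µM SB431542 and about 0.8 µM CHIR. Use a CHIR dose that lowers OTX2 transcripts modestly without inducing GBX2. Drop SB431542 on day 5.
2. Add 2 µM purmorphamine and 100 ng/mL SHH on day 1. An earlier start can cost you LMX1A.
3. Withdraw purmorphamine on day 7 in one arm and continue it to harvest in the other. Keep SHH throughout in both, so that only one thing differs.
4. Give both arms 100 ng/mL FGF8b from day 9 and 7 µM CHIR from day 11, and fix both on day 16.
5. Using antibodies validated in macaque, count EN1/LMX1A double-positive cells and divide by all nuclei. Do not substitute qPCR, since transcripts can rise without more cells turning positive.
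6. Run at least three independent differentiations. Adopt the duration that reliably gives the larger fraction without losing FOXA2 or OTX2.
7. Confirm that the EN1 cells express OTX2 and that GBX2 and KROX20 are low, because anterior hindbrain also makes EN1. Mature a sample and look for EN1 and FOXA2 in TH-positive neurons.

These timings are human starting values, and macaque cells may run to a different clock. Once the duration is settled, adjust harvest day and the CHIR increase in separate experiments.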